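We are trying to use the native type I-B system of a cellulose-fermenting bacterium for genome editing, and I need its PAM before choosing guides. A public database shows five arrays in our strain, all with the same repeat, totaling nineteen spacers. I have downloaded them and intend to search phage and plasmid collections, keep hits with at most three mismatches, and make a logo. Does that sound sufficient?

Add one check first: see whether your nineteen spacers begin or end alike. Small arrays can be annotated with truncated repeats, even when all five agree. The missing piece rides along on each spacer, mismatching real targets at about three of every four added positions. At the 5′ end, it also makes your logo skip the PAM.

1. Download the surrounding DNA and establish direction from transcripts or a well-studied related repeat.
2. Line up the spacers by their starts, then their ends, and find the highest base frequency at every position.
3. Transfer any terminal stretch of several nearly unanimous positions to the adjacent repeat, extending the outermost copy equally. Verify that internal copies agree. If the ends vary and the repeats are complete, change nothing.
4. Inspect gaps between nearby arrays for decayed repeats and additional spacers.
5. Now search, omitting CRISPR loci. Apply your cutoff to full-length alignments, deduplicate, and build ten-base logos on each side.

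Look for a motif immediately upstream, backed by several spacers. Evidence for this correction is limited, so confirm the PAM by plasmid interference before ordering guides.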